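Why might something plentiful or valuable barely register in an experiment?

Some single-cell assays count a gene's RNA with about three probes. One probe can supply nearly all the signal, possibly because the others bind or join poorly. A gene with few working probes therefore looks less active than an equally expressed gene with three.

Capture-SELEX seeks RNA switches by tethering candidates to a complementary strand and collecting those that a small molecule releases. An RNA that folds over its docking site washes away beforehand, even if it is the best switch available.

In both, the yield depends on how well each sequence suits the means of recovery.

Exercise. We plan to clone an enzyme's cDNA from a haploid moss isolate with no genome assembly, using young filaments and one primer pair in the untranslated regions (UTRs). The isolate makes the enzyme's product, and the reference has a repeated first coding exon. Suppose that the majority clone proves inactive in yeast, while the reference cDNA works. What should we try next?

Solution. The forward primer, like a probe or tether, sets a condition for being seen. A transcript that meets it poorly resembles the washed-away switch. We might therefore be testing a defective minority form and wrongly writing off the gene. More clones would only sample the same skewed products.

In inbred flowering plants, the primer can determine the majority clone, because transcripts from duplicated first exons with different 5′ UTRs amplify unequally. For moss, we must check. Use two non-overlapping forward primers, near the start codon and farther upstream, in separate reactions with one reverse primer, and do so from the outset for further isolates. Clone all product sizes and sequence about twelve clones per reaction. If they disagree, sequence the locus and its upstream region, assign each form to a copy, and test each in yeast.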